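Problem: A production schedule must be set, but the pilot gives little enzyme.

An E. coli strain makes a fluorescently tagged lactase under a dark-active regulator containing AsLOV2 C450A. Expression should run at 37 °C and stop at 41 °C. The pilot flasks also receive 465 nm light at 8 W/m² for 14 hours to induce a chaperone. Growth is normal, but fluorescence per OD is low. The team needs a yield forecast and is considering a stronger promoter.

Likely cause: The light that induces the chaperone is also turning off the regulator. C450A is often treated as blind because it cannot make the flavin adduct, yet prolonged exposure can still produce lit-state behavior, probably by photoreduction. Good aeration does not guarantee protection. A forecast based on this pilot may describe the off state, and changing the promoter would leave that conflict in place.

Diagnosis:

1. Multiply irradiance by seconds of exposure. Here, 8 × 50,400 gives about 400 kJ/m². An overnight dose near 350 kJ/m² is sufficient for switching, and the minimum is unknown.
2. Run three sets of flasks: unlit at 37 °C, illuminated as before at 37 °C, and unlit at 41 °C.
3. In each set, include a strain with the uninterrupted regulator and another with no regulator. Keep the chaperone circuit in all of them, so that the first also reveals effects of the chaperone on the signal.
4. Probe the liquid temperature and correct any lamp heating.
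5. Calculate fluorescence per OD, then divide the unlit 37 °C value by each treated value. Light switching is indicated if the hybrid sinks toward the no-regulator background while the uninterrupted regulator stays high. By analogy with heat, allow for a loss of tenfold or more.

Remedy: Run the production phase in darkness and induce the chaperone another way. Base the yield forecast on a pilot under those conditions, and only then decide about the promoter.

If light is unavoidable: Test several durations, including the exact production schedule. Do not assume that pulses are safe, because their effect is not established. The helix-stabilizing pair G528A/N538E may weaken the light response, but confirm that heat shutoff survives. T406A/T407A is a poor choice here because it mainly weakens the thermal response.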